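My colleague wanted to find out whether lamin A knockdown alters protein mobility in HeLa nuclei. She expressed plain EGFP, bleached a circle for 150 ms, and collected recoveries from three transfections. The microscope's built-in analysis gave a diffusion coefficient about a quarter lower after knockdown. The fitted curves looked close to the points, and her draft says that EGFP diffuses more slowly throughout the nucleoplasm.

The claim is premature. A few percent of slowly moving EGFP could produce this drop with the fast coefficient unchanged, leaving only a subtle early misfit. Some laboratories detect such a pool and others do not, so she must check her own recordings. She should simulate the 150 ms bleach and actual imaging delay, fit each group with one component, and average the residuals. Only if a slow pool removes a discrepancy seen across transfections should she include it. Her draft should then compare fast diffusion and the slow fraction as separate quantities.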